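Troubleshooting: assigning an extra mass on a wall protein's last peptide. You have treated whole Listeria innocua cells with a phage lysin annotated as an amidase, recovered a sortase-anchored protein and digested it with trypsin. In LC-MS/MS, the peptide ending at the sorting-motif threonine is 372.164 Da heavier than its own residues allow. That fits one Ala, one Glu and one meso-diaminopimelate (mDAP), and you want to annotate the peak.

Fragment it before calling it the usual tripeptide. A tetrapeptide stem that has lost L-Ala has the same formula, but begins at D-Glu and ends in D-Ala. Intact C. difficile treated with the presumed amidase CD27L can yield such stems. Your organism needs its own check, since annotations can mislead and whole cells contribute hydrolases.

Search with and without L-Ala (71.037 Da). Loss of 129.043 Da with Ala retained, y ions shifted by 243.122 Da and loss of 89.048 Da support trimming. Losses of 71.037 and 200.080 Da support the untrimmed tripeptide. Require several agreeing ions.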